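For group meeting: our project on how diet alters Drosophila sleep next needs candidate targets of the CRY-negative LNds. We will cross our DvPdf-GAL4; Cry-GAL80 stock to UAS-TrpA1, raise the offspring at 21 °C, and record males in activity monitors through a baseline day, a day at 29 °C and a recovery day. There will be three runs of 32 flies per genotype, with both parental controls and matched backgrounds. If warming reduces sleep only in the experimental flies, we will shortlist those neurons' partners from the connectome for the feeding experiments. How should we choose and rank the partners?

The connectome will give us partners for whichever cells we name, so the ranking depends on where TrpA1 actually ends up. DvPdf-GAL4 should drive it in the PDF neurons and several evening cells, and Cry-GAL80 should subtract the CRY-positive ones, leaving about three LNds per side. But that subtraction only works where enough GAL80 is made. Any driver expression outside the clock network could survive it, including in the ventral nerve cord, where the abdominal PDF neurons are plausible candidates. Weakly suppressed LNvs could also promote waking.

Would our controls notice? Heat alters sleep by itself, and so can an insertion or the genetic background, but the matched parental lines cover those. Rearing at 21 °C should keep the channel largely closed, and the baseline day would expose substantial leak. Three runs of 32 should be ample for a useful effect. Stray expression, though, would occur only in the experimental flies and repeat in every run, giving exactly the result we hope for. We don't know that our stock has this problem, but it could send the feeding experiments after the wrong cells' partners.

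The output can also go astray. Peptides may reach cells with no synaptic contact, so our list could be incomplete, although that doesn't undermine the wired candidates. Strong partners may also be other clock neurons, which could relay the effect indirectly.

We'll run the sleep experiment as planned and, alongside it, cross the same stock to UAS-GFP, imaging brains and nerve cords from males reared identically, with PDF and PER staining. If only the intended LNds appear, we'll take their downstream partners with at least five synapses in both hemispheres, rank cell types by the fraction of their input these LNds supply, and break ties by links to feeding circuits and driver availability. If other neurons appear, the shortlist waits until a narrower driver reproduces the sleep loss.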